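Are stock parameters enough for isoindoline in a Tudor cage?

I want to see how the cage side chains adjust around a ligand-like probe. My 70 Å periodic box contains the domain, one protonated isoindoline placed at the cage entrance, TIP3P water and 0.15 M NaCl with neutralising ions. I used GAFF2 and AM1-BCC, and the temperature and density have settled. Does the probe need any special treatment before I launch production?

Your ordinary setup is suitable, so go ahead.

Special treatment becomes relevant when a box contains many aromatic probes, typically near 1 M. Under those conditions, protonated isoindoline can stack with other copies of itself despite its charge, which reduces the supply of free molecules. A repulsive dummy atom at each ring centre is then a way to keep them mixed.

You have one isoindoline. It has no partner to stack with, and its periodic images always remain a box length away. A term acting between probes would accomplish nothing. Any stacking against the cage's own aromatic residues is part of the binding you want to observe.

Launch several replicas with different initial velocities and leave equilibration out of the analysis. Track the probe's distance from the cage so that you can separate occupied frames from empty ones, since such a small fragment may drift away. Then cluster on cage side-chain RMSD and compare pocket volumes and cross-cage distances. Look at the less populated clusters too, because an interesting rearrangement may be brief.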